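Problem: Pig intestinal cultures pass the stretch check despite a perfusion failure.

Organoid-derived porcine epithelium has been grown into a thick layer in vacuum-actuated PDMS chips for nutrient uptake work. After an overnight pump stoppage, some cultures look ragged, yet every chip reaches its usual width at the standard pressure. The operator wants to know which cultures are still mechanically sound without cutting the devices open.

Likely cause: The width check mainly tests the elastomer. Soft tissue may leave it unchanged while noticeably slowing the rebound. In mature human intestinal chips, that slowing can be about 50%.

Remedy: Compare retardation times with a cell-free value.

1. Verify that settled strain is proportional to pressure.
2. Vent sharply from a steady 10% stretch, capturing at least ten focused frames per second for five seconds or more.
3. Exclude any instantaneous step and fit strain to ε(t) = ε_rest + A·exp(−t/τ_c). Examine residuals and repeat.
4. Measure healthy spare chips, trypsinize them for about an hour, confirm clearance and remeasure without altering valves or tubing.
5. Flag cultures whose τ_c has dropped from the healthy range toward that baseline by more than release and chip scatter.

Caution: Evidence from different labs is mixed, and pig tissue needs its own calibration. Validate the readout against junction imaging before discarding cultures. If healthy and cleared chips agree, the layer may be too immature or the vent too slow to reveal a difference.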